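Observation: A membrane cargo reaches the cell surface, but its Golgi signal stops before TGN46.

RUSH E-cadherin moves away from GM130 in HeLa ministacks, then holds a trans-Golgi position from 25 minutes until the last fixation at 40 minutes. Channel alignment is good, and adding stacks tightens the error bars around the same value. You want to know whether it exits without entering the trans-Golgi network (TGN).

Cargo split between the two ends of a stack has its fluorescence centre somewhere in between. Much of yours may already be in the TGN, probably offset by continuing arrivals from the ER. Extra stacks only make that average more precise.

Start by adding fixations at 60 minutes and beyond. Use the point when the ER is empty and the Golgi still visible. Even with cycloheximide, existing cargo needs time to drain. Look for movement past galactosyltransferase towards TGN46.

Next, immunogold-label a plateau sample for electron microscopy. Orient more than 15 stacks with GM130, define the TGN as the tubulovesicular region beyond the last cisterna, and report gold percentages by compartment. Distinct cis and TGN peaks reveal a mixture.

In parallel, blot lysate and medium from a soluble furin-site reporter. Mostly intact protein inside and only cleaved protein outside supports that reporter's TGN passage.

Accept passage when the tests agree, and until then call it likely but untested. Laboratories have had mixed results, so check that this explanation fits your system.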